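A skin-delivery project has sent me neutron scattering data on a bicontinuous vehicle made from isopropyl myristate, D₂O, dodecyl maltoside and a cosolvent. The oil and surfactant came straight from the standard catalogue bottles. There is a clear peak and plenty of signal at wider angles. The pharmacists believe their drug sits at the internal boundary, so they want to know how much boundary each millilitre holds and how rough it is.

Maltoside headgroups may add high-q scattering, so a good Porod fit could exaggerate area and understate roughness t. I'll subtract an independently determined background, fit I = Kq⁻⁴exp(−q²t²), and see whether q⁴exp(q²t²)I flattens. I'll also compare S/V = πφ(1−φ)K/∫q²I dq with roughly 14φ(1−φ)/d, where d is the Teubner–Strey period and φ is oil's fraction of oil plus water. A clear excess suggests bias. With a plateau, the pharmacists get values marked apparent. With a persistent shoulder, I'll withhold both and send d and the correlation length.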